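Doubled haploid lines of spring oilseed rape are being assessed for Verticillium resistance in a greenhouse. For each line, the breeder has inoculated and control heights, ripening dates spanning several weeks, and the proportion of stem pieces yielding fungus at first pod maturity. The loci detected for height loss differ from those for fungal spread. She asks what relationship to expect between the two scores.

It is tempting to answer that there will be none. However, a map shows only detectable loci, and both stem growth and fungal invasion unfold on the plant's developmental schedule. That shared schedule can connect the scores.

1. Define H as mean inoculated height divided by mean control height, which compensates for inherited stature. Let C be colonisation at the matched stage. Let D be days to maturity in controls, since infection can alter timing.

2. Standardise each across lines to mean zero and variance one, giving h, c and d.

3. Write each score as a developmental part plus a remainder: h = ad + u and c = bd + v. Least squares gives a = r(H,D) and b = r(C,D), with both remainders uncorrelated with d.

4. Multiply the equations and average over lines. The cross terms vanish, leaving r(H,C) = ab + cov(u,v).

5. Suppose that everything apart from timing is unrelated. The last term becomes zero, but the correlation still equals ab. This product is the prediction the breeder should start from.

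6. Test that supposition. The remainders have variances 1 − a² and 1 − b², so their correlation is [r(H,C) − ab] / √[(1 − a²)(1 − b²)]. Bootstrap lines to obtain an interval. A value close to zero is consistent with timing explaining the association, without proving causation.

The signs of a and b decide the practical message. If slow lines retain less height and are less colonised, as can happen in Arabidopsis, two moderate negative values give about +0.3. The healthiest-looking lines then tend to harbour more fungus. Opposite signs give a negative product.

She must estimate both in her own lines. In Brassica crops, worse symptoms can accompany greater colonisation, and greenhouse stunting should not be assumed to appear in the field.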